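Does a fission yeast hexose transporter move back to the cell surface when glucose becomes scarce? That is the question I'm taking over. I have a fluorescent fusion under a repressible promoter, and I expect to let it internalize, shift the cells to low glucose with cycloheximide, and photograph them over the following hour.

I'm assuming the drug spares recycling, and that can fail. In starved, refed *vps37Δ* budding yeast, 0.1 mg/ml prevents detectable return of plasmid-expressed Fur4-GFP, with no known explanation. Whether fission yeast cargoes respond similarly is an open question.

I'll therefore repress the promoter, internalize the transporter, and image an hour's recovery with and without cycloheximide, using a non-recycling strain to control for residual synthesis. Equal return permits the drug, while none in either culture means trying new conditions. If only untreated cells recover, I'll use repression alone.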